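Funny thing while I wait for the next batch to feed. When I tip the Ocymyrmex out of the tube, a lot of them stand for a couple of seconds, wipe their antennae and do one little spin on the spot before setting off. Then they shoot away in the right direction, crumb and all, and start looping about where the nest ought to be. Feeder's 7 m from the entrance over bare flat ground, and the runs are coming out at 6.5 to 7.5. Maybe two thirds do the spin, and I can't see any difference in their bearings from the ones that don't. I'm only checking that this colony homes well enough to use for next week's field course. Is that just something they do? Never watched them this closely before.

Yes, that's normal. Antennal wiping is routine after handling, and Ocymyrmex are known for making little turns on the spot. The spin may be a check of the sky compass or the surroundings, though you can't tell that just from watching.

Ants that keep their crumb, head the right way and start searching within half a metre of a 7 m target distance are homing very well, so go ahead and use the colony. Put the feeder out again a day or two before the course to get traffic going, and have the students test only ants still holding food, since those are the ones keen to go home.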